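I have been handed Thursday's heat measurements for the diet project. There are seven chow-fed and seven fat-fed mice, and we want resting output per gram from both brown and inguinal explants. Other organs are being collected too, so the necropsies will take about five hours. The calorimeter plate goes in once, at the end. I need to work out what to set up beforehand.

Most people would fetch an ice bucket, and that was my instinct too. But cold could cost me half the brown fat baseline, even in BIOPS, and I cannot rely on equilibration to bring it back. Isoproterenol would still work, so I might never notice.

What I need is a 37 °C incubator and warmed high-glucose DMEM with HEPES, stabilized glutamine and 1% BSA. Every piece goes straight in. That gives me six hours from the first excision, leaving one for loading.

I will alternate diets, taking 4–22 mg of brown fat and 40–175 mg from the same inguinal spot. After weighing, I will bring tissue plus assay medium to 200 µL, seal, and wait about 45 minutes. Then I will compare blank-corrected heat per gram over a shared window before any plateau.

The support for this is fairly thin, so I want spare chow mice at both ends of the session. Their early-to-late basal ratio, with a confidence interval for each depot, will show how much loss I can exclude.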